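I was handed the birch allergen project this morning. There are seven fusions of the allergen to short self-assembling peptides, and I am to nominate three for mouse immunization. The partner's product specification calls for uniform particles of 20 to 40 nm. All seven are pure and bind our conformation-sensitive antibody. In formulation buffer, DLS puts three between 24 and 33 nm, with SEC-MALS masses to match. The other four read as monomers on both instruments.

The natural first move is to keep the three that form particles and shelve the rest. Before doing that, I should ask whether it would lose anything we could use.

It might if our only aim were a stronger antibody response. Fusions of this kind can appear monomeric by both sizing methods and still be considerably more immunogenic than the unfused protein. In that sort of project I would carry some monomers forward and look at dissociation and lymph node retention for hints.

Our specification, however, calls for uniform particles of 20 to 40 nm. Size is itself a property we have to deliver, and it was measured in the formulation buffer. A monomer would fail that requirement however good its titers were, so extra screens on those four could not change my decision.

I will nominate the three particle formers after confirming that their size distributions are narrow. They will go into mice beside the same allergen unfused, with dose and adjuvant matched, and we will measure blocking activity, allergen titers and anti-scaffold titers.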